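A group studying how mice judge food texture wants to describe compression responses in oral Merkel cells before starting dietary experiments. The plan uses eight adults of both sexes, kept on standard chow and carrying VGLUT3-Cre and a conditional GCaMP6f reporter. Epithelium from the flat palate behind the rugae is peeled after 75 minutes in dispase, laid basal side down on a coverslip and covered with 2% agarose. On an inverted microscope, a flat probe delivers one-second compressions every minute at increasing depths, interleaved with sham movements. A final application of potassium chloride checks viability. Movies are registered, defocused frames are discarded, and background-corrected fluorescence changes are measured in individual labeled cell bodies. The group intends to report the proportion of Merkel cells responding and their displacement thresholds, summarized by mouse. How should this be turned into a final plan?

The most plausible source of a false response is movement, since compression can shift a cell through the focal plane and sham movements do not reproduce that deformation. Here, however, the Merkel cells lie almost against the coverslip, which should limit axial travel, and registration and frame rejection address what remains. Discarding frames could hide brief responses at the greatest depths, but calcium signals from a one-second stimulus will probably outlast the movement. An artifact should disappear as the tissue returns, whereas a real transient should decay in a cell that is back in focus.

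Cell identity and health are also reasonable concerns. VGLUT3-Cre records lineage, and the posterior palate contains taste buds, but compact buds of elongated cells should be distinguishable from basal Merkel cells when cell bodies are measured individually. Dispase could blunt mechanosensitivity, although it mainly attacks the basement membrane, and potassium chloride will expose cells that can no longer produce a calcium signal. Peeling also removes most nerve processes, reducing contamination from labeled afferents. Some responses may be relayed by keratinocytes, which would matter for a claim of direct transduction but does not undermine a description of responses in the epithelium.

Probe displacement is shared between agarose and tissue, so the thresholds will belong to this preparation and will not translate directly into forces during chewing. That is acceptable for a baseline. Increasing depths could introduce some adaptation, but a minute of recovery makes serious carryover unlikely, and starting gently postpones any damage. Summarizing by mouse avoids treating neighboring cells as independent, and eight animals suit a descriptive study, though not a firm comparison between sexes.

The experiment should go ahead as designed, reporting for each mouse the proportion of viable labeled cells that respond and their thresholds in probe displacement.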